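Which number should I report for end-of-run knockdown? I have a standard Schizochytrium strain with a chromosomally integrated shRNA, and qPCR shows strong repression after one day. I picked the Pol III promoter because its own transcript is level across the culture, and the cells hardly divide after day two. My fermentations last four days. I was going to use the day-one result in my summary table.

Report a lower number and flag it as a prediction. Schizochytrium tends to lose some shRNA repression over a fermentation, and neither a level promoter transcript nor slow division protects you from that. One unconfirmed explanation is that it has no RNA-dependent RNA polymerase (RdRP) to reinforce silencing.

With knockdown written as a fraction, start from K(96 h) ≈ K(24 h) − 0.20, or use K(24 h)/1.2. These are the absolute and relative readings of the roughly 20% that an added RdRP recovers late in culture. An initial 90% would go into your table as "about 70–75%, estimated".

The amount is only a rule of thumb, and some constructs lose very little. See whether your claims survive a drop of anywhere from 5 to 35 points. If they don't, collect RNA at 24, 60 and 96 h from three independent transformants, divide each normalised target level by the parent's at that hour, and subtract the ratio from one.

Anyone using another species, an RdRP-expressing strain or CRISPRi needs their own time course before borrowing these numbers.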